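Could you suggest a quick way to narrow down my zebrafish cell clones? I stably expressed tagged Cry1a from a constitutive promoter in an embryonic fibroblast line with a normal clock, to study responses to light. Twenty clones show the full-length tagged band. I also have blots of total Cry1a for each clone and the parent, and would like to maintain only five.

Take all twenty to a target assay, without first filtering on total Cry1a. A clock repressor can suppress its endogenous gene and its stabilizing partners, leaving a working clone with less protein than the parent despite abundant mRNA. The evidence is limited and comes from mammalian CRY1, so let your cells decide. Measure a direct target such as per1b by qPCR in replicate cultures, matching lighting and harvest time. Calculate 2^(−ΔΔCt) against the parent, and keep the five with the most reproducible repression beyond control variation, however faint their bands.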